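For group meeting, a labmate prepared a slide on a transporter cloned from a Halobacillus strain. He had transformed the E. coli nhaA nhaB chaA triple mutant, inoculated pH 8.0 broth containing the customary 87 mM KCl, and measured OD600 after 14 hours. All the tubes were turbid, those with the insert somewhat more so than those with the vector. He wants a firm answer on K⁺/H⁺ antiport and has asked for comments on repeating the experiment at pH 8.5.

He should change the potassium and keep the pH. His vector control grew because added KCl improves the host's own alkali tolerance, leaving only a difference of degree. At pH 8.5 the control would probably fail, but his clone could fail with it even if the antiporter works.

The repeat needs 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, adjusted to pH 8.0 with Tris base alone. These ingredients carry sufficient potassium without any salt added. He should seed it at 1% from unsupplemented pH 7.0 cultures at an OD600 of 1.0 and extend incubation to 24 hours at 37 °C, as 14 hours may miss slow rescue.

The result counts if all strains grow at neutral pH, an established K⁺/H⁺ antiporter rescues at 8.0, and neither the vector nor a Na⁺(Li⁺)-only antiporter does. Experience with this recipe is narrow. A negative deserves another look with 87 mM KCl in case affinity is low, and a positive needs confirming in everted vesicles.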